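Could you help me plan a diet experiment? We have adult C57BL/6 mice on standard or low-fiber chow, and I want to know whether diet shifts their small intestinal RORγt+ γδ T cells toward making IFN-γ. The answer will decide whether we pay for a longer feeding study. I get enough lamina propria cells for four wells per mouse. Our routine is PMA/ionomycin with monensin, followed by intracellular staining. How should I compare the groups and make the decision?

Prime the cells with IL-23 for 3 hours before you add PMA/ionomycin. This population makes almost no IFN-γ with PMA/ionomycin alone, so both diets could read near zero and you could cancel the study over a difference the assay never had a chance to show.

IL-12, the usual IFN-γ inducer, only partly solves this. It reveals a similar frequency of IFN-γ single producers but fewer cells making both IL-17A and IFN-γ, so it could hide a diet effect on those cells.

Process both diets on each harvest day, using complete medium at 37°C and these final concentrations.

1. Add mouse IL-23 at 40 ng/mL for 3 hours without a transport inhibitor.
2. Add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin (GolgiStop, 1 µL/mL) for another 3.5 hours.
3. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and stain RORγt, IL-17A and IFN-γ.
4. In parallel, use your other three wells for monensin alone, unprimed PMA/ionomycin with monensin, and priming with IL-12 at 20 ng/mL on the same schedule.

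For each mouse, calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, and subtract the monensin-only percentage. Report both subsets and name the stimulus.

Confirm that standard-chow mice show clear double producers after IL-23. If IFN-γ is missing, check IL-23 activity and Tbet expression, since IL-17A alone only confirms activation. The evidence favoring IL-23 over IL-12 is limited and comes from steady-state mice, so check the gap in your paired wells under each diet.

Then base your decision on the difference between diets in the IL-23 wells and its confidence interval, treating it as a difference in inducible capacity.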